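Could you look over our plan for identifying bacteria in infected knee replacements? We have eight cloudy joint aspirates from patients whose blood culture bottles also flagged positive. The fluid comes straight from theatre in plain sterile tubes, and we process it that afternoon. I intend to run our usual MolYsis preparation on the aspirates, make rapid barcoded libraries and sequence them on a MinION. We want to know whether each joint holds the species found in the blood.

Go ahead with MolYsis, including its host depletion. That step is worth dropping for flagged blood culture broth, where growth has already made most of the DNA microbial, so that depletion offers only about 1.6 times the useful data and may leave impurities that ruin a flow cell. Your aspirates have never been cultured, and nearly all their DNA will come from white cells. At 99% human, perfect removal would give a hundredfold gain. Check purity as usual, include a negative control, and filter out the remaining human reads after sequencing.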